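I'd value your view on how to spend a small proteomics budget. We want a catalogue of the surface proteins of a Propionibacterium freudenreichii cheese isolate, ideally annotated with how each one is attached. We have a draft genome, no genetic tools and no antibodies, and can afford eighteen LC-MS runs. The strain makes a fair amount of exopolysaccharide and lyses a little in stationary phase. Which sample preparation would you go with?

I would use trypsin shaving of intact cells as the main method, supported by a guanidine extract and a purified wall fraction. Shaving shows what is exposed, while the other two indicate attachment. Grow three independent cultures, harvest in mid to late exponential phase to limit lysis, and divide each among six preparations.

1. For shaving, wash cells gently three times and resuspend to an OD600 of about 20 in PBS with 0.5 M sucrose. Add 10 µg/ml trypsin for 30 minutes at 37 °C, then spin, filter the supernatant and finish digesting overnight.
2. For the shedding control, incubate identically, adding trypsin only after removing the cells.
3. For noncovalently bound proteins, including any S-layer, extract cells with 5 M guanidine hydrochloride for 15 to 30 minutes, then exchange the buffer before digestion.
4. For covalently bound candidates, bead-beat cells, boil the walls twice in 4% SDS, wash thoroughly and digest the pellet with trypsin.
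5. For secreted proteins, precipitate filtered supernatant with 10% TCA, using a medium without milk proteins.
6. For judging enrichment, digest a whole-cell lysate.

That makes eighteen runs. Search against your own genome at 1% FDR, and require enrichment in at least two cultures. Combine each protein's distribution with SignalP, DeepTMHMM and InterProScan predictions of lipoprotein signals, membrane helices, sorting signals and SLH domains. Report attachments as inferred, particularly for lipoproteins. If those are a priority, replace the secreted fraction with a Triton X-114 extract. Resisting extraction does not identify a bond, so label proteins enriched in the boiled walls "tightly wall associated", adding "predicted sortase anchored" where there is a sorting signal.

Exopolysaccharide can hinder trypsin and foul columns, so choose the medium giving the least ropy growth and clean all peptides on C18. Before paying for runs, check that shaving releases more peptide than the control without lowering viable counts. If yield is poor, substitute sulfo-NHS-SS-biotin labelling and an unlabelled control, since the small reagent penetrates better. Check the guanidine extract on a gel too, because one dominant S-layer band can swamp everything else and is worth cutting away.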